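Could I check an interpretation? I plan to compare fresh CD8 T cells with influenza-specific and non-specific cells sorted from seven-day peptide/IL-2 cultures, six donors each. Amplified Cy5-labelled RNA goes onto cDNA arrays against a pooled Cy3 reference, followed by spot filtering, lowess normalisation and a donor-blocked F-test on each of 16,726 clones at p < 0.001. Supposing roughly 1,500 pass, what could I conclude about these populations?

With so many clones and only six donors, the first thing to weigh is how much of the list chance could supply. If nothing differed, 16,726 tests at p < 0.001 would give about 17 passes. Against 1,500, that implies a false discovery rate of roughly 1%. Small samples make variance estimates noisy, but the F-test allows for that through its degrees of freedom, about ten for error here. Correlated genes and imperfect normality can make the false count less predictable, yet it would need to be about ninety times nominal to explain your list. Even a fivefold inflation would leave around 94% of it standing.

I also considered amplification and dye bias. Every sample is in Cy5 against the same Cy3 reference, so clone-specific dye effects largely cancel between populations. Amplification bias should be similarly shared, provided you use comparable RNA inputs and the same number of rounds. Nothing in your plan suggests a distortion large enough to produce this result.

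You could therefore conclude that the three populations are not transcriptionally alike, with about 9% of the clones differing consistently across donors and the great majority of those calls being real. The number of distinct genes will be somewhat smaller if clones are redundant. The F-test says only that at least one population differs, so use donor-paired contrasts to find which one and in what direction. Fresh versus cultured comparisons include the effects of IL-2 and a week in culture, while specific versus non-specific is your closest view of what distinguishes the antigen-expanded cells, including their memory origin and proliferation. As a description of differences among these populations, the reading is sound.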